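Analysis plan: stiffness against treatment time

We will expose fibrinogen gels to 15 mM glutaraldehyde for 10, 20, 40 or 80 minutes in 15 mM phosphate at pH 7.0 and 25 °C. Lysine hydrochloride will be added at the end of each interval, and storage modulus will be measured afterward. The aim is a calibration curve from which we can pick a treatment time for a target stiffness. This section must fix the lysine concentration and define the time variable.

Dose. All gels will receive 50 mM lysine hydrochloride from a pH 7.0 stock, for 30 minutes at 25 °C. We will not use a larger excess to sharpen the stopping point. In the equivalent protein-free solution, the salt delivered with the lysine slows formation of the colored product, which is quickest near 50 mM and slower at 200 mM than at 20 mM. The similar color reached by 100–200 mM after a day says nothing about promptness.

Time variable. Solution color indicates that roughly one quarter of the glutaraldehyde outlasts this quench, so lysine addition will not be treated as an instant stop. Cross-linking time will include the quench, giving totals of 40, 50, 70 and 110 minutes. We will try washing immediately afterward, handling every group identically.

Interpretation. The dose ranking comes from color in solution and is not established within gels, so we will make no claim about how another dose would affect stiffness. Modulus will be plotted against total time, with the quench fixed at 50 mM throughout.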